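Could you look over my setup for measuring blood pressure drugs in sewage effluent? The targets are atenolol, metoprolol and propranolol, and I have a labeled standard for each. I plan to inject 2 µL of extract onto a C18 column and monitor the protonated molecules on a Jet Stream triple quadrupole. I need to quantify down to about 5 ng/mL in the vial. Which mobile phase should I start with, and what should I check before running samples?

Most people would start with 0.1% formic acid, and for your compounds that is a sound choice.

It can be a costly one when a blood pressure panel includes sartans, such as valsartan or losartan. Those drugs carry acidic groups yet are best measured as [M+H]+, and on a Jet Stream source most can give around tenfold more signal with 1 mM ammonium fluoride. Your three targets are all basic beta blockers. The sartan effect does not establish a similar benefit for bases, which generally ionize well in formic acid.

Go ahead with an ordinary water and acetonitrile gradient containing 0.1% formic acid. Optimize two transitions per drug, then run a calibration series extending below 5 ng/mL. Confirm that the weaker transition has a signal-to-noise ratio of at least 10 at your required limit.

Next, check the effluent itself. Subtract the unspiked extract's area from that of an extract spiked after cleanup, divide by the matching solvent standard's area, and multiply by 100. Aim for 80–120%, and add your labeled standards to every study sample before extraction.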